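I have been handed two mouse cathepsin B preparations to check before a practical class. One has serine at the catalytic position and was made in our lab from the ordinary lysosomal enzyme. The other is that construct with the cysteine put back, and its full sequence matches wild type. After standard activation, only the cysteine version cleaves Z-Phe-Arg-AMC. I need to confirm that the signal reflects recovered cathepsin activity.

My first thought is to use E-64, so I should ask whether inhibition is a fair requirement. It can be unfair when cysteine is restored in a naturally inactive paralog. Such a protein carries other substitutions and may cleave substrate yet resist inhibitors, escape probe labeling, and quickly destroy itself.

This construct, however, matches wild type throughout. Its only defect was one we introduced, and that has been reversed. It should behave like any mouse cathepsin B, so I will keep the standard activation and the usual inhibitor test.

I will preincubate activated enzyme for fifteen minutes with 10 µM E-64 or vehicle in buffer containing DTT, then add substrate and record initial slopes. Residual activity is the inhibited slope divided by the vehicle slope, after subtracting the substrate blank from each. The serine version will serve as my negative control.

I will require near-complete inhibition before releasing the preparation. If substantial activity remains, I will check the E-64 stock and look for a contaminating protease.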